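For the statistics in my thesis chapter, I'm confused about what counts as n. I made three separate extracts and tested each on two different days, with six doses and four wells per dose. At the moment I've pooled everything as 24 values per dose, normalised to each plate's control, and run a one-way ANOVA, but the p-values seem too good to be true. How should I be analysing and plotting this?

Your n is 3, the number of independent extracts. Wells and repeat days improve each extract's estimate, but counting them as 24 independent values is pseudoreplication, which makes p-values too small.

1. Average the four wells for each dose and control on each plate, using blank-corrected readings before normalisation. Controls all set to 100% have no variance, which violates ordinary ANOVA assumptions.
2. Log-transform those means if effects are proportional, then average the two days, leaving one value per extract per dose.
3. Run a repeated-measures ANOVA with extract as the subject, followed by Dunnett's test against the control. In Prism, enter three matched rows with doses as columns.
4. Plot percentage of control against log dose, showing each extract with its own symbol, plus the mean and SD. State in the legend: "n = 3 independent extracts, each tested on two days in quadruplicate wells."

If the response is sigmoidal, fit each extract separately and report the geometric mean EC50 with its 95% confidence interval. If values are missing, use a mixed model with extract and plate as random effects.

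Power will be modest, so emphasise effect sizes and consistency across extracts. If all three came from one biomass batch, your conclusions apply to that batch.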